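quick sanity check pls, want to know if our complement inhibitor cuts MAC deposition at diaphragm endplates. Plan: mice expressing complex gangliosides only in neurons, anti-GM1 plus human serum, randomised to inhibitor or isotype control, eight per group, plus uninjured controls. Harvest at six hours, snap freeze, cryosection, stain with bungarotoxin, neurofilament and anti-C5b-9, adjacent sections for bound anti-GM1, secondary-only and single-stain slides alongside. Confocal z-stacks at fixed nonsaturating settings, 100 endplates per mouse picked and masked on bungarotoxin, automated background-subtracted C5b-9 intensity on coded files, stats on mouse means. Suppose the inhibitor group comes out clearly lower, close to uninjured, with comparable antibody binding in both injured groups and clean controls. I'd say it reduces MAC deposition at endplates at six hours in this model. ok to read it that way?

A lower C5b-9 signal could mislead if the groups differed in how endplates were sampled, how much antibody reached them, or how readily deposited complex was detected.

Does terminal damage affect this measurement? Injured neurofilament may vanish or break into pieces that still stain, so its signal could mislead if you used it to select endplates or claim axon preservation. You select and mask on postsynaptic bungarotoxin and measure C5b-9, so neither outcome matters. Comparable anti-GM1 binding argues against unequal delivery, while clean staining controls and fixed, nonsaturating settings address detection.

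Scoring neurofilament shape would mean classifying 1,600 terminals by eye in the injured groups alone. It would tell you whether axons were protected, but no result from it would alter how much MAC was deposited.

Go ahead as planned. Those results would support reduced MAC deposition at diaphragm endplates at six hours in this model.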